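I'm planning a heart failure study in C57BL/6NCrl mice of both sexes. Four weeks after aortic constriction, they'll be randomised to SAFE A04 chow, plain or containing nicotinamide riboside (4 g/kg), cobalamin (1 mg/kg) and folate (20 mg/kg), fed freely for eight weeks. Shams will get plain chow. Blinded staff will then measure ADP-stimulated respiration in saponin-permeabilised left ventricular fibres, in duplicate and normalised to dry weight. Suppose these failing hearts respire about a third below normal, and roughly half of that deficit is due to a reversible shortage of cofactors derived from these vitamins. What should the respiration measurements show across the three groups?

Your electrode reports oxygen consumption by mitochondria given excess substrate and ADP, so the signal depends on mitochondrial content per dry weight and on the capacity of their enzymes. One concern is that permeabilisation could wash away the very cofactor difference you want to see. Saponin releases cytosolic contents, but at normal doses it spares the inner mitochondrial membrane, so matrix NAD and enzyme-bound cofactors largely stay put. Fibrosis and mitochondrial loss also lower the signal, but they belong to the half of the deficit you don't expect to reverse.

The other question is whether vitamins in chow reach the heart. At roughly 3 to 4 g of food daily, a 25 g mouse gets around 500 mg/kg of nicotinamide riboside. Much becomes nicotinamide or nicotinic acid in the gut and liver, but this still feeds cardiac NAD synthesis. Cobalamin and folate are supplied well above requirements and have efficient uptake routes. Delivery would have to fail almost completely over eight weeks to hide the effect, which is unlikely. If there were no reversible shortage, the two constricted groups should look alike, since dietary vitamins won't carry over as fuel in washed fibres.

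On your assumptions, you should see shams highest, untreated constricted mice lowest and supplemented mice in between. Setting shams at 100%, expect about 67% without treatment and up to roughly 83% with it, an improvement of about a quarter. That would be a partial rescue by the combination, clearest with NADH-linked substrates.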